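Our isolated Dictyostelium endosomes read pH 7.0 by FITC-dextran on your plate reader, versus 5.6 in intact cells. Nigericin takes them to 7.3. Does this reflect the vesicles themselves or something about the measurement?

Most likely the vesicles really have lost most of their acidity, with escaped dextran making it look worse. Endosomes leak protons once they are separated from cytosolic ATP, so even a good prep may read in the low to mid 6s. The nigericin shift suggests that a small gradient survives, assuming your buffer contains potassium and is near pH 7.3. However, FITC is much brighter at neutral pH, so a little free dye can mask an acidic population.

To tell these apart, pellet an aliquot and read the supernatant, or quench external dye with anti-fluorescein antibody. If much of the signal is outside, lyse more gently and wash the vesicles with one brief spin. Then add 1 to 2 mM MgATP with about 50 mM KCl at 22 °C. A fall in pH over 10 to 15 minutes that concanamycin A prevents means the vesicles are sound and just needed fuel.

If they don't respond, check your isolation buffer. More than roughly 25 mM monovalent ions can clump and alkalinize these vesicles, probably as protons exchange for cations. This doesn't hold in every lab, so run your current buffer alongside a low-salt one. Prepare them cold in about 210 mM sucrose with 20 mM HEPES/Tris pH 7.3, with MgATP present, and read the postnuclear supernatant immediately, then after each step, to find where the acidity goes.

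Check the reader on the same plate by clamping both cells and vesicles from pH 5 to 7.5 with nigericin and monensin in high potassium. Use the 490/440 nm excitation ratio and subtract unlabelled samples, since scatter particularly distorts the weak 440 signal.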